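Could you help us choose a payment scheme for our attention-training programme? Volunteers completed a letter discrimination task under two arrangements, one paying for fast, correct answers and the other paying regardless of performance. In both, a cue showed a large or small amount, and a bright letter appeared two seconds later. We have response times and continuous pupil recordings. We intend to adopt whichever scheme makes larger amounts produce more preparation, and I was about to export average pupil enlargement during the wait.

Base the choice on the steepness of the pupil's rise around the letter. Average enlargement could make both schemes look ineffective, because people apparently hold off preparing until the target is nearly due, leaving the pupil little time to grow.

First, pool all conditions and locate the beginning of the last rise, probably around 700 ms before the letter. Lock that as your start. The end would normally be 300 ms after onset, but your bright letter calls for 200 ms to avoid the light reflex.

Next, average the cleaned traces by volunteer, scheme and amount. Fit pupil = a + b × time by least squares, with time in seconds, and keep b. No baseline correction is needed.

Then calculate large-minus-small differences in b and compare the schemes with a paired test. Expect a bigger difference when payment depends on performance. Faster responses accompanying steeper rises would strengthen an effort interpretation, although arousal remains possible.

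Finally, because support for these exact timings is thin, verify that the rise is roughly straight and that small window adjustments favour the same scheme. Report average enlargement as a secondary outcome.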